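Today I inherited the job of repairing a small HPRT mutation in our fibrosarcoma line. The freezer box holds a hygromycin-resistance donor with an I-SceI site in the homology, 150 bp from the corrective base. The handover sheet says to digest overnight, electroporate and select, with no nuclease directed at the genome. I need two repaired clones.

Free ends should help, but my DNA has to survive delivery first. Digesting beforehand could leave me a third as many resistant colonies and nothing targeted. I'll send the donor in circular, together with a nuclear-localized I-SceI expression plasmid.

That 150 bp gap also worries me, since even targeted clones often lose edits beside the cut. I'll relocate the site about 1 kb away, still within the homology. These expectations have thin support, so I'll compare colonies per viable cell for both preparations, with total DNA matched, and sequence the repair.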